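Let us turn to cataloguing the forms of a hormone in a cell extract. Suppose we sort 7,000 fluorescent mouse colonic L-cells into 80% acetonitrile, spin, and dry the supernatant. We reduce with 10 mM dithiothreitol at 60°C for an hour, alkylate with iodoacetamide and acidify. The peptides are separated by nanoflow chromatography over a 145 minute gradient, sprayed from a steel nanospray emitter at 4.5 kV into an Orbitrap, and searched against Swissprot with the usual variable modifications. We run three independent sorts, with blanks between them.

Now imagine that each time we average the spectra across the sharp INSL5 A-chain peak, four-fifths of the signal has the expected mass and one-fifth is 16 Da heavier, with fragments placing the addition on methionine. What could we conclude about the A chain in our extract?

We should notice that the heavier form appears within the same sharp chromatographic peak as the unmodified chain. Converting methionine to its sulfoxide makes a peptide more polar, so it normally elutes earlier from a reversed-phase column. Over a 145 minute gradient, we would expect an A chain oxidised in the cell or during preparation to form a separate peak. If the two masses rise and fall together, they almost certainly travelled through the column as one species, and the oxygen was added afterwards.

We have a likely cause in the steel emitter. A potential of 4.5 kV is high for nanospray and can promote electrochemical oxidation or a corona discharge, both of which can oxidise methionine. The fragments tell us where the oxygen sits, but cannot tell us when it arrived. Our three sorts agree because they share the same source, and the blanks contain no peptide to oxidise.

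We can check by overlaying the extracted ion chromatograms for both masses, then reinjecting at a lower voltage or with a fresh or nonmetallic emitter. The coeluting signal should shrink, whereas any sulfoxide already in the extract should persist at its own earlier retention time.

We can therefore conclude that the extract contains the INSL5 A chain with unmodified methionine. The extra 16 Da is most likely made in the ion source, and we should not catalogue it as a second form making up 20% of the hormone.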